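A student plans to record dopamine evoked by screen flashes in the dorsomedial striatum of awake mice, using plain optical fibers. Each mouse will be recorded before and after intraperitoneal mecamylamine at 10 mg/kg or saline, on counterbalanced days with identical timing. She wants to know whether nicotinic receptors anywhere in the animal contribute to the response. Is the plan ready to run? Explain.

Model answer: Habituation to the flashes is the obvious concern, but the matched saline sessions account for it.

The plan also judges a possibly incomplete block by a downstream output, and an output that needs little activity can conceal a large loss. Yeast, for example, can keep growing despite poor splicing of a needed RNA, because a little product suffices.

Such concealment requires drive to spare. Optogenetic stimulation of cortical terminals may supply it, since the dopamine it evokes can survive systemic mecamylamine although local infusion removes about 60%. Here, however, no terminals are driven artificially. The trigger is visual, and this systemic dose reduces that response by more than half. Nor does the student need to locate the receptors.

She should proceed with plain fibers and injections, express each post-injection peak as a percentage of baseline, and compare drug with saline within mice.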